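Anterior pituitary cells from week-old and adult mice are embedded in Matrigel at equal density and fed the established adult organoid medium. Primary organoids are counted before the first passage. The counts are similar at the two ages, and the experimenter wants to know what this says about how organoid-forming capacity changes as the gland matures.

Factor-rich adult medium suppresses organoid formation by neonatal pituitary cells.

**1. Do similar counts establish similar capacity?**

They do not, because the medium holds back the younger cells and conceals their advantage.

**2. What should be done?**

Split every preparation from both ages between complete medium and base medium with only RSPO1, EGF, SB202190 and cholera toxin added. Compare ages chiefly in the latter.

**3. What would confirm the explanation?**

Neonatal counts should climb sharply while adult counts hold steady. Check both, since the evidence is limited and falling adult counts would exaggerate the gap.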